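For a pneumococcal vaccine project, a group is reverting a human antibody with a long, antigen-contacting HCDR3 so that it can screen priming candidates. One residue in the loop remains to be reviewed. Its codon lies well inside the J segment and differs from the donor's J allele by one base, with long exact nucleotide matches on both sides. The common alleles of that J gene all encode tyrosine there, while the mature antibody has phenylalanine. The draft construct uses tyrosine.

The right choice follows from where each base originates. Recombination trims the ends of the D and J segments and inserts untemplated nucleotides between them. Beyond the trimmed ends, the sequence is inherited intact, and somatic mutation later alters it mostly one base at a time.

At a boundary, these processes can leave a residue's origin ambiguous, and other people's rearrangements may favor a different residue altogether. A construct meant to represent vaccine recipients then calls for searching unexposed repertoires with a wildcard at that position and adopting the most frequent amino acid.

This codon, however, has a long exact J match on its upstream side as well as downstream. Random addition is very unlikely to have recreated that run, so trimming stopped before reaching it. The codon was templated, and the lone mismatch is a somatic mutation. Because the common alleles agree, other people's unmutated precursors that retain this stretch of J will carry tyrosine too.

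Ordinary alignment thus answers both the historical question and the population question. The group should keep tyrosine and go ahead with the screen.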